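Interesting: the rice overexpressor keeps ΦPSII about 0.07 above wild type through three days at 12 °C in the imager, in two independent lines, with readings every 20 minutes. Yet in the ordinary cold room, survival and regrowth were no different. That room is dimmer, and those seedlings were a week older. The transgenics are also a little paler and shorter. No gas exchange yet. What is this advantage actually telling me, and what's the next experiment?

So far, it tells you that the transgenics run PSII more efficiently under the imager's conditions, which need not mean cold tolerance. My best bet is the paleness. Leaves that absorb less light face less excitation pressure, so ΦPSII can be higher without any extra electron transport. That benefit would shrink in a dim room.

Alternatively, they may have real protection against chilling photoinhibition that the dimmer room or older seedlings concealed. They might also just tolerate the saturating pulses better. In cold, bright light, pulsing more often than hourly can inhibit Arabidopsis, perhaps because repair is slow. Whether that holds for rice at 12 °C is uncertain.

Check your existing traces first. A gap already present in the warm suggests pigmentation or development, while one that widens in the cold suggests protection, from either the chilling or the pulses.

Next, chill both lines and wild type together at the same age, at 12 °C under both light levels, with about ten plants per group and warm controls. Image half every 20 minutes and half only at the start and end. Measure leaf absorptance, chlorophyll, Fv/Fm after 30 minutes of darkness, and regrowth after a week, relative to each line's warm control.

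If the gap disappears at equal absorbed light, it is optical. If it needs frequent imaging, it comes from the protocol, so move to hourly readings and recheck. If it persists with better regrowth in bright light, you have conditional tolerance. Gas exchange is then worth doing, to see whether the extra electrons fix carbon.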